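At 55 °C, an enzyme that tags exposed DNA picks out gene starts in chemically fixed nuclei better than it does at 37 °C. In unfixed nuclei the order reverses, possibly because they lack protective crosslinks. A weak result can thus reflect a protocol inherited from a different kind of sample.

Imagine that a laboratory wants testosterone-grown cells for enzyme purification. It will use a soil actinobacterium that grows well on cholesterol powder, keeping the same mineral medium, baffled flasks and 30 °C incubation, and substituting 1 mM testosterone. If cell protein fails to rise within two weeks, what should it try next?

Here too, a procedure that suits one case is being handed to another, whose best conditions may lie elsewhere. The steroid has changed, as the nuclei did, while delivery, like the temperature, has stayed put. The laboratory might abandon a capable strain or hunt for a missing enzyme that is actually present.

It should vary delivery first. The solubilizer a bacterium needs can change with the steroid, and no one knows why. A strain can grow unaided on cholesterol yet need help with the more soluble testosterone. Because carriers aren't interchangeable, run testosterone alone, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, at levels the strain tolerates. Compare growth with steroid-free cultures and removal with uninoculated flasks, then grow the cells in whichever condition reproducibly gives both.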